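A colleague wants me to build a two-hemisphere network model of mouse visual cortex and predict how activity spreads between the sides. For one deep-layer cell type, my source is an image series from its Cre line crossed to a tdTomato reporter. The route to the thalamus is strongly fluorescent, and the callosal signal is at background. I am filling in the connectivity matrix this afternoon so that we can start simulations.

Entering zero for the crossed connection would build an untested answer into my prediction. Reporters can light up a thick tract and show nothing of a sparse one, so the thalamic brightness cannot validate that zero. I will mark the entry unknown and simulate a range of weights. Meanwhile, I will request one-sided injections of a strong Cre-dependent GFP virus, including large ones, with the source cells checked against tdTomato. We need serial images of the opposite visual cortex along with the callosum, since arbors can show up even when no crossing fiber is found.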